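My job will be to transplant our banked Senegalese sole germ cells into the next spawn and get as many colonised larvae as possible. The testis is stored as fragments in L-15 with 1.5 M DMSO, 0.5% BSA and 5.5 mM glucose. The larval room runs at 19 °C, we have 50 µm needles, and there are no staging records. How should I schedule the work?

Anyone would worry about the thaw, but fragments frozen in that medium should give about 90% intact cells.

The open decision is where to place a one-off graft in a fast-changing host. My instinct says early, before immunity matures. But the receiving organ has its own timetable, and may be open to settlers only briefly. If so, I need to aim at a stage, and temperature will shift its date.

Whether or not that's the true mechanism in the sole gonad, taking the first injectable larvae can cost more than half the positives. Copying a date from a warmer hatchery could also put me too early, wasting banked cells.

My target is the beginning of metamorphosis, near 5.2 mm, where incorporation is about a quarter. That comes on day 10 at 22 °C. For our room, 220 / 19 suggests day 11 or 12, but the formula is untested, so I'll use it only to reserve the bench. I'll measure larvae daily from day 8, accept early eye migration, avoid fully settled fish, and thaw only once the larvae have reached that point.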